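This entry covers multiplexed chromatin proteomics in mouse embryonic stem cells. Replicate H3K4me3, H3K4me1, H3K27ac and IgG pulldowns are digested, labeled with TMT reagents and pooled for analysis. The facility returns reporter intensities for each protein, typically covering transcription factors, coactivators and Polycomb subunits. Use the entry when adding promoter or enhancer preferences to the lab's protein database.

1. Average replicate channels and require fivefold enrichment over IgG to remove background. TMT can compress ratios, so check that known binders survive.
2. Record H3K4me3/H3K4me1. Values above one suggest promoters and values below one suggest enhancers, but only provisionally, because recovery reflects all the fragments a protein occupies.
3. **Tag every PRC1 and PRC2 subunit as unreliable by name.** These complexes cover wide regions around repressed promoters, with little of either mark. Expect almost equal intensities, with PRC2 tilting falsely toward enhancers and PRC1 sometimes toward promoters. Enter their enhancer calls as possible repressed-promoter binding. Concordant channels share the same bias.
4. Enter other near ties as ambiguous, because they do not establish dual binding.
5. For well-detected proteins, divide H3K27ac intensity by the larger methylation-channel intensity to rank activity roughly. Low values with near ties only suggest repressed promoters.
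6. Correlate binned protein ChIP-seq with both marks, and inspect entire domains with several kilobases of flank. Derive the near-tie cutoff from miscalls, and report each class's accuracy with and without Polycomb. Existing evidence is narrow and supplies no TMT cutoff.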